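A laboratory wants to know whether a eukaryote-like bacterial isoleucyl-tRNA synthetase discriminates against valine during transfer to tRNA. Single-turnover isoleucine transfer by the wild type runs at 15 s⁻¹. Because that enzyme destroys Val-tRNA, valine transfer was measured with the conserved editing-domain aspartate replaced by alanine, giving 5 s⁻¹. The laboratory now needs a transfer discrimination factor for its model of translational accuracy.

Start with what each rate contains. Let m be the mutant's isoleucine transfer rate divided by the wild type's, and let D be the isoleucine-to-valine rate ratio within the mutant. Then

k(Val, mutant) = k(Ile, wild type) × m/D.

The available ratio, 15/5 = 3, therefore equals D/m. It measures discrimination only if m = 1.

That assumption is unsafe. Although remote from the synthetic site, this substitution can slow synthesis, and unchanged transfer in *E. coli* need not hold elsewhere. For a eukaryote-like bacterial enzyme, a sensible starting guess is m = 1/3, which gives D = 1. The whole apparent preference could come from the mutation. However, that guess rests on one orthologue and cannot serve as a correction. Isoleucine transfer must be measured in the mutant.

1. Preform the enzyme-bound isoleucyl adenylate and mix it with limiting labelled tRNA. If binding is fast, each tRNA reacts once with rate constant k, so the completed fraction is f = 1 − exp(−kt).
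2. Quench a pilot at three wild-type half-lives, 3 × 0.693/15 ≈ 0.14 s. Substitution gives f = 1 − 2^(−3m), which is 0.88 for m = 1 and 0.5 for m = 1/3.
3. Take an endpoint at forty wild-type half-lives, about 1.8 s. Even a fivefold slower reaction is then over 99% complete, so the background-corrected pilot divided by the corrected endpoint gives f.
4. Rearrange to k = −ln(1 − f)/t, and collect points at 0.25, 0.5, 1, 2 and 4 mutant half-lives.
5. Fit y = y₀ + A(1 − exp(−kt)). Verify the plateau, and double the enzyme concentration. An unchanged k supports the assumption of fast binding.
6. Calculate D = k(Ile, mutant)/k(Val, mutant) under matched conditions.

Enter this D in the model, noting that it was determined in the editing-deficient enzyme.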